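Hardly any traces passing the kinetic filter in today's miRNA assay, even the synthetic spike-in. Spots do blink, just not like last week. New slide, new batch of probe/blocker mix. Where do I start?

Start with the new probe/blocker mix. A failing spike-in points to the assay rather than your samples, and changed blinking suggests the wrong salt or oligo concentration. Put last week's mix on today's slide if you have any, or remake it from stocks, checking the dilutions and final buffer strength.

Meanwhile, compare unfiltered bright and dark times for the spike-in with last week's, and see which filter criterion is failing. Longer dark times with normal bright times mean too little free probe or too much blocker, particularly if the blocker can pair with the probe or its site. A well without blocker will test that.

Shorter bright times suggest low salt, a warmer stage or a failing oxygen scavenger. Halve the laser power, and if events lengthen, replace the scavenger and Trolox. Otherwise, check the buffer and temperature, since two or three degrees can push traces outside the filter. If the blocker pairs with the probe's site, an excess might also shorten bright times, possibly by displacing bound probe. That doesn't happen in every assay, so check whether they recover in the well without blocker. Longer bright times suggest extra salt or a colder room.

If a known good mix also fails, suspect the slide. Similar blinking in a no-target well means you're mostly seeing probe sticking or binding to capture strands, so try another slide with fresh streptavidin and capture probe.

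Confirm that the exposure and movie length match last week's, and leave the filter alone until the spike-in passes again.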